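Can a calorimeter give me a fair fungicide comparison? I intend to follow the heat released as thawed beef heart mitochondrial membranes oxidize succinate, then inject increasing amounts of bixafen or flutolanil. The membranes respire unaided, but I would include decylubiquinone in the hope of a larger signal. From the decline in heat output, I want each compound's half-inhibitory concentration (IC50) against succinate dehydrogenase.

**Best answer:** First measure each fungicide near its IC50 both with and without 80 µM decylubiquinone. Replicate the runs, give each condition a solvent control, and subtract the heat rate remaining with malonate, which blocks succinate dehydrogenase. Percent inhibition is 100 × (1 − treated rate/control rate).

Added decylubiquinone alters bixafen's apparent strength in freeze-thawed HEK293 cells and honeybee mitochondria. Should beef membranes behave likewise, your comparison would partly reflect the supplement.

Keep it if inhibition matches. Otherwise, try leaving it out. Respiration also needs downstream enzymes, so test those with 20 mM glycerol-3-phosphate replacing succinate and an antimycin blank. If that route is inhibited or too slow to read, assay complex III directly at a stated decylubiquinol concentration before crediting succinate dehydrogenase alone.

**Asker:** Is dropping the quinone guaranteed to work in my instrument?

**Reply:** No, the heat signal could be too small. Compare a solvent run with its blank. If they separate cleanly, use the calorimeter. If they don't, move the paired test to a spectrophotometer and follow succinate-driven cytochrome c reduction at 550 nm.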